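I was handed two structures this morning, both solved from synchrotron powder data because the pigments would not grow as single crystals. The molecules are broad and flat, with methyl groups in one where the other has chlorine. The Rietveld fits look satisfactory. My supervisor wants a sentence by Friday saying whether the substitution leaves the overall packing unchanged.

What would justify that sentence? I need to account for the whole crystal, and working from powder coordinates doesn't alter that. A quick Mercury overlay won't do, as fifteen of these plates could fit inside a double layer and match however the layers stack. XPac could flatter the pair too, by finding 3-D similarity among every second molecule.

I'll start with XPac on the common core, at default tolerances, and look specifically for molecules left out of the construct. Then I'll ask Mercury for 30 molecules, with molecular differences allowed and limits of 20% and 20°. I must rotate the overlay to see that it really gets past one double layer, and add molecules if it doesn't. Near misses will need a look in case my tolerances are unsuitable. I'll also bring the cells into one setting and chase up any doubling.

I'll write "isostructural" only with nothing skipped and everything overlaid, quoting atoms, tolerances, dissimilarity index, match count and RMSD. Failing that, Friday's sentence will identify the common part and where the pigments diverge.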